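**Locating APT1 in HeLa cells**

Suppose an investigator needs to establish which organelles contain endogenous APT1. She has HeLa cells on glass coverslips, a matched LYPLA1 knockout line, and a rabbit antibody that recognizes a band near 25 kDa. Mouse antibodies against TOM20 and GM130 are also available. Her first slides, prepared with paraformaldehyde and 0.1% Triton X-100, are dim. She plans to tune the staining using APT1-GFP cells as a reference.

The decisive step is to exchange Triton for denaturing antigen retrieval: **incubate the fixed cells for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, then heat them at 95°C for 5 minutes.** Endogenous APT1 that was undetectable can then appear, mainly in mitochondria. Epitope unmasking is the likely explanation, although the individual roles of detergent, heat and pH are unknown.

APT1-GFP is a poor reference for two reasons. Its abundance says nothing about sensitivity at native levels, and its Golgi and plasma membrane distribution appears to be imposed by the tag.

Begin the full procedure with a 20-minute fixation in 3% paraformaldehyde at 37°C. Rinse three times with PBS, quench for 10 minutes with 50 mM ammonium chloride, and repeat the three rinses. Carry out the SDS incubation, reasonably at room temperature, and keep the glass under liquid throughout the heating. When the plate has cooled, clear the detergent with at least three changes of PBS. Block overnight, preferably at 4°C, using 0.5% BSA in PBS. The next day, apply the primary antibodies for 30 minutes at room temperature and rinse three times, then do the same with the secondaries. Pair rabbit anti-APT1 with each mouse marker on separate coverslips.

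Validation of this approach rests on one antibody, and results elsewhere are mixed, so treat the first run as a test. Stain parental and knockout cells after either retrieval or 5 minutes of 0.1% Triton, and select the condition in which staining depends on the gene. If Triton meets that standard, retrieval is unnecessary. Confirm that the cells, their organelle shapes and both markers survive.

Finally, seek agreement from gradient-purified mitochondria, which should be enriched for APT1 and TOM20 and depleted of GM130 and tubulin. Leave open the possibility of a cytosolic pool, since harsh processing may remove soluble protein.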